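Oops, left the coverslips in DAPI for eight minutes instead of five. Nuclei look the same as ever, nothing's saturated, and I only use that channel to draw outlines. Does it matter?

No, that's fine. Five and eight minutes are both within the normal range for DAPI staining, and at most you'd get slightly brighter nuclei. Since they look the same and nothing is saturated, your outlines should be unaffected.

Jot the actual time in your notebook and carry on with your usual imaging and segmentation settings. You can analyse these coverslips alongside the rest.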